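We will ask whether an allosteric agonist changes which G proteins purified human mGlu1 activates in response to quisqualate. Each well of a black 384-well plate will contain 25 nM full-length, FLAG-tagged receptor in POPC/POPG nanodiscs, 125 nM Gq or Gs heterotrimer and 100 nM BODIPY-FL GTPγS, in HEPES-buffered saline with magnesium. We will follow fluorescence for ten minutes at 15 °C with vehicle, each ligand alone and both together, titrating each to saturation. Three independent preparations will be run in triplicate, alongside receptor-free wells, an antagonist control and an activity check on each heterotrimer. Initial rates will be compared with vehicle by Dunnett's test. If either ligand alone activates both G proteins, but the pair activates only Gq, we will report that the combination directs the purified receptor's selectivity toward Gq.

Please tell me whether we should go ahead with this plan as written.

The proposed conclusion depends on a Gs response disappearing, and comparisons with vehicle cannot establish that. A single ligand could narrowly pass Dunnett's test while the pair narrowly fails, even though their rates are almost identical. With three preparations, that is a substantial risk. Gs also exchanges nucleotide spontaneously much faster than Gq, so a general fall in receptor activity could bury its response in background while leaving Gq detectably stimulated.

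Several other explanations are already covered. The activity checks address dead heterotrimer, the antagonist supports receptor dependence, and titration guards against an unlucky choice of concentration. Probe depletion should matter little provided the rates come from the early, linear part of each trace.

The receptor-free wells are less reassuring if they also lack lipid. Allosteric mGlu1 ligands tend to be hydrophobic, and a compound that partitions into nanodiscs in the sample may aggregate in plain buffer. Lipid can also change heterotrimer behaviour and probe fluorescence. Those wells could therefore give the wrong background at saturating doses, where compound and solvent are most abundant. I am less sure this will occur, but a modest suppression of basal Gs signal could cancel a small receptor response and resemble selectivity.

I would go ahead once the receptor-free wells contain matched empty nanodiscs and receive every ligand condition, with solvent constant across the plate. The reporting criterion should also become a direct comparison of the pair with each single ligand, using preparations as the replicates. Claim redirection only if the background-corrected Gs rate falls both in absolute terms and relative to Gq.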